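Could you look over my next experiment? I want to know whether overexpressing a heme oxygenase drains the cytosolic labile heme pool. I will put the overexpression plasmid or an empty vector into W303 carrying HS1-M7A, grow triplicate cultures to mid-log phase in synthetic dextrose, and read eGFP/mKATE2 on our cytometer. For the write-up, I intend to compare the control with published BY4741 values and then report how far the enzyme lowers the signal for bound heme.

A quick analysis could wrongly call your control heme deficient and your enzyme ineffective. BY4741's 20-60% M7A occupancy comes from its defective HAP1, and such cells actually hold about a quarter less total heme. W303 has functional Hap1. Expect M7A below 5% and HS1 near 70%, although the evidence for those figures is thin and M7A sometimes reaches 40% with functional Hap1.

Measure both sensors in your vector control on two different days. Give each an empty reference, grown for 14-16 hours with 500 μM succinylacetone, and a full one, washed after 30 minutes at 30 °C in 100 μg/ml digitonin, 1 mM ascorbate and 50 μM hemin. Report (R − R_empty)/(R_full − R_empty), where R is your ratio.

Should both look empty, check the calibration and total heme. Should M7A lie beyond replicate noise from both limits, stay with it. An empty M7A beside a well-loaded HS1 is normal, and makes HS1 your first candidate. Loading alone does not prove sensitivity, so commit to HS1 after it registers partial depletion with smaller succinylacetone doses.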